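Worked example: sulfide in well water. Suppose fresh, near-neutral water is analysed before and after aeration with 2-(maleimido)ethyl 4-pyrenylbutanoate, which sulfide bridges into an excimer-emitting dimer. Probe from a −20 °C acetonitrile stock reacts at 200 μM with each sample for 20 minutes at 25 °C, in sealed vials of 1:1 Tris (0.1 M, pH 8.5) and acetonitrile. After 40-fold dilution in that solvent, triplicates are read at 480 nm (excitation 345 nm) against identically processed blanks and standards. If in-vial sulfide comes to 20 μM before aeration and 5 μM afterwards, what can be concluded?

Maleimides slowly hydrolyse at pH 8.5, and ring-opened probe can no longer capture sulfide. To matter here, hydrolysis would have to remove most of the probe before it reacted, or affect samples and standards differently. Neither is likely. The stock is kept cold in acetonitrile, exposure lasts only 20 minutes, and sulfide addition is much faster than hydrolysis. Even 20 μM sulfide needs only 40 μM of the 200 μM probe supplied. The buffer also brings near-neutral water to essentially the same pH as the standards, so any small loss is shared and absorbed into the calibration.

The readings can be taken at face value. Aeration lowered sulfide by 15 μM in the vial, a 75% decrease, leaving a quarter of the starting level. Concentrations in the well water are obtained by multiplying 20 and 5 μM by the dilution on entering the vial. The later 40-fold dilution needs no correction because the standards underwent it too. Aeration removed most of the sulfide, whether by stripping H₂S, oxidising it, or both.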